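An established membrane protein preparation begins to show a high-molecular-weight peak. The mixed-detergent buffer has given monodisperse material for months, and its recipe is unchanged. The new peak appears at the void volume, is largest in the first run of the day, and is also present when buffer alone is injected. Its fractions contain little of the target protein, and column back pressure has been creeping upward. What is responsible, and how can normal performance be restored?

The likeliest cause is a fouled column shedding accumulated aggregates or microbial growth, which build up while it stands idle. Contaminated buffer, detergent stock or injection tubing could also be feeding it.

1. Make fresh, 0.22 µm filtered buffer from new stocks in clean bottles.
2. Bypass the column. Persistent high pressure or a peak on blank injection implicates the system, so clean the lines and loop and replace the inline filter.
3. Wash the column slowly with one volume each of water and 0.5 M NaOH, if compatible, then rinse to neutrality and re-equilibrate.
4. Confirm recovery with a blank after overnight standing and a standard.

If problems persist, replace the top filter, then the column. To prevent recurrence, spin samples before loading and store the column in 20% ethanol.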